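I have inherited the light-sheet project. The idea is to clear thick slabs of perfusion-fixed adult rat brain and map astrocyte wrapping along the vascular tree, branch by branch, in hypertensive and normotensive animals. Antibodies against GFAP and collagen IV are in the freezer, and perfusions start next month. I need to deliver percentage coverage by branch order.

What will define my tree? Collagen IV is risky, because in fixed rat sections it often fades exactly where GFAP wrapping is heaviest, even after pepsin and without disease. I cannot assume clearing cures that. I would lose the best-covered branches and understate coverage, perhaps differently in each strain.

That means choosing a separate vessel label before anyone perfuses. I will try a fluorescent dextran–acrylamide cast, delivered cold. Tomato lectin can leave much of the mouse network unmarked, and fluorescent gelatin can lower GFAP-positive area in mice. None of this is established for cleared rat slabs, so I must see the cast survive clearing and pass unbroken through dense GFAP, with astrocyte staining as good as in conventionally fixed slabs.

I will trace only the cast, never bridging breaks with GFAP. After fixing one contact distance from clearly apposed processes, I will compute contacted surface over total surface for each branch order in each rat. Rerunning on collagen-positive stretches will tell me what the original design would have cost.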